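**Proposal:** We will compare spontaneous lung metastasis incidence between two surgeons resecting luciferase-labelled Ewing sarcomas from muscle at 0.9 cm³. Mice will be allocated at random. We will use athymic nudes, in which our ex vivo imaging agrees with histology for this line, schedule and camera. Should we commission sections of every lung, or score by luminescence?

**Review:** One surgeon might ordinarily get the harder cases, but randomisation deals with that.

The endpoint does require deposits to be bright as well as present, and such conditions can hide true positives. For that to matter, affected lungs must fall below the detection limit. This can happen on moving Ewing cells to BALB/c nudes, where all lungs may be dark although over half contain small metastases. Findings differ among laboratories, so anyone making that move should check, scoring and powering on histology from the start.

Your host, however, is the one in which imaging already matches sections, under the conditions you propose. Score by luminescence, and size the groups from your established luminescent fraction.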